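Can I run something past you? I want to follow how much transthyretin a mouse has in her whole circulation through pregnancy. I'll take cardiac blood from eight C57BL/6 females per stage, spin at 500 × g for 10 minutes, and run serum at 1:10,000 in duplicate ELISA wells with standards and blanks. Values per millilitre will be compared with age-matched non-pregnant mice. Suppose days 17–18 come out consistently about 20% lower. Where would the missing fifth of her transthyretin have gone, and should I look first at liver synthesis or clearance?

Let's write down what we want: circulating transthyretin equals concentration times plasma volume. The ELISA gives us only the first term. Comparing concentrations tells us about totals only if plasma volume cancels between the groups, and matching for age does not make that so. A mouse at days 17–18 has expanded her circulation considerably to supply the uterus and placentas.

How much expansion would erase the apparent loss? Since 0.8 times 1.25 is 1, we need only 25%. A rough expectation for late mouse pregnancy is 30–60%, varying with litter size. Suppose a non-pregnant female has 1 mL of plasma at 200 µg/mL, giving 200 µg. Her pregnant counterpart, with 1.3–1.6 mL at 160 µg/mL, has about 210–255 µg. Dilution is large enough to explain the whole fall and could even conceal a gain.

We might also ask whether pregnant serum, with its different lipids and proteins, reads differently against the standards. At 1:10,000, those components are so dilute that a 20% bias is unlikely. Errors shared by both groups largely cancel, but the volume difference remains, however well the duplicates agree.

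So there is probably no missing fifth. Her total is most likely unchanged or somewhat higher, spread through more plasma, and we should not start with either synthesis or clearance. We should first measure plasma volume at each stage, for example by Evans blue or labelled albumin dilution, and multiply it by concentration. The volume recovered by cardiac puncture is no substitute. Albumin and haematocrit would offer supporting evidence of dilution, although both albumin and red cell mass can change in pregnancy. Only if the calculated total falls would we have a loss to explain.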